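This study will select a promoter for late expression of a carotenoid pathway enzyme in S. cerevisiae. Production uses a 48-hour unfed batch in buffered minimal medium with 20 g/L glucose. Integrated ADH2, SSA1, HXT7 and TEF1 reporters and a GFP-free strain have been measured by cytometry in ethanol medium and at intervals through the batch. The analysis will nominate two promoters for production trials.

Ranking will use only the batch time courses, because strength on ethanol does not predict strength after the diauxic shift and can overstate ADH2 roughly thirty-fold. SSA1 is the primary candidate, being expected to peak near 48 hours, against 24 for HXT7. We will compute N = FL / sqrt(FSC × SSC) from mean fluorescence and scatter, and report 100 × (N / Nref − 1) against the GFP-free strain. Selection requires low early and high absolute production-phase expression. Because evidence for SSA1 is limited, growth and titre will decide between the finalists.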